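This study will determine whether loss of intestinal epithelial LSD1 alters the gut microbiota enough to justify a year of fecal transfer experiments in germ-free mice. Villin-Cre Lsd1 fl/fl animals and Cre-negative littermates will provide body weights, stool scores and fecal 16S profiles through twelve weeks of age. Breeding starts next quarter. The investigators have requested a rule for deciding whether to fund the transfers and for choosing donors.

**Prerequisite.** The funding decision is interpretable only after complete deletion, because residual normal crypts may supply enough absorption and secreted factors to keep the microbiota looking ordinary. We will use JAX 021504. Constitutive Tg(Vil1-cre)20Syr is unsuitable because it can leave up to about two-fifths of the epithelium unrecombined in outwardly healthy mice.

**Validation.** Before colony expansion, several knockouts will undergo LSD1 staining of Swiss rolls covering duodenum, jejunum, ileum and colon, with stroma as the internal control. The ratio of positive to scored crypts must be near zero in every segment and animal. Recurring patches will trigger a driver change regardless of PCR results. Masking is inferred and evidence across laboratories is mixed, so this local check is mandatory.

**Analysis.** Weighing will begin by day 14. Community composition will be compared by genotype, accounting for cage and litter. Endpoint tissue will be rescored for LSD1 and for lysozyme, whose persistence suggests escape.

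**Decision.** Transfers will proceed if verified knockouts differ consistently from controls across cages, using stool banked from those animals. A null result from mosaic mice will be classed as inconclusive and will not justify cancellation.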